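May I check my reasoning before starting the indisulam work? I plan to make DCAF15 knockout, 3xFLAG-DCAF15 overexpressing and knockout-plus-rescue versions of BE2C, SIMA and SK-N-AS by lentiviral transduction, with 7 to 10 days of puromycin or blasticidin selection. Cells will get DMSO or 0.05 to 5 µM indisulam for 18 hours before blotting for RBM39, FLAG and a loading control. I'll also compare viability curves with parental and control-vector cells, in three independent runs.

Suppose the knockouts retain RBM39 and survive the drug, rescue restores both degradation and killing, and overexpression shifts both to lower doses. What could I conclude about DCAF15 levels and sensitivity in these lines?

If I imagine this conclusion turning out wrong despite clean controls, my first suspect is that changing DCAF15 altered the starting amount of RBM39. Knockouts might then survive because they had more to lose. But RBM39 is recruited to DCAF15 by the drug and is not appreciably controlled by it otherwise, and RBM39 also regulates its own expression. The baseline shift would have to be large to mimic resistance across a hundredfold dose range, and it would be obvious in the DMSO lanes. I would compare those on the same blot and normalise each series to its own baseline, but I don't expect a problem.

Next I wonder whether transduction and selection enriched cells that were resistant for another reason. Control vectors would miss a guide-specific effect, but restoring both degradation and killing by adding back DCAF15 makes that very unlikely, particularly in three lines.

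What the blots really cannot see is endogenous DCAF15, because FLAG reports only the introduced protein. Overexpression could be many times the native level. That would matter for claiming a proportional relationship, or that natural DCAF15 differences explain how the three lines rank. It doesn't undermine the comparison within each line, where a shift to lower doses shows that native DCAF15 was limiting.

I would conclude that DCAF15 is required for indisulam-induced RBM39 degradation and killing over the tested range in BE2C, SIMA and SK-N-AS, and that raising its level increases sensitivity. The parallel shifts in degradation and viability strongly support RBM39 loss as the link between them. Your reasoning holds, with DCAF15 abundance being a causal determinant of sensitivity in these lines, though not necessarily the only one.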